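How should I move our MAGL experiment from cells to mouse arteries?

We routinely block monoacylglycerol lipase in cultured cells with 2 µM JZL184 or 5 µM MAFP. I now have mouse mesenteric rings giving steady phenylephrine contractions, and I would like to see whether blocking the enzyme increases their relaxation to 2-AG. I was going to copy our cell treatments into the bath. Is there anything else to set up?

**Best answer:** First find out how much inhibitor your rings tolerate without relaxing. In rat mesenteric arteries, JZL184 above 300 nM and MAFP above 30 nM may reduce tone unaided. That can pass for a better 2-AG response or leave hardly any contraction to work with. Support for those cutoffs is slight, and mice may differ, so treat them as starting points.

Give separate rings 300 nM JZL184, 30 nM MAFP or matched solvent for 40 minutes. These drugs bind covalently, so blockade keeps developing during the wait. Follow the phenylephrine contraction without 2-AG for the length of your intended experiment. If treated rings sag more than solvent controls, reduce the inhibitor and try fresh rings. Restoring tension with more constrictor will not remove the interference.

With a tolerated concentration, add 2-AG cumulatively from 1 nM to 10 µM. Compare pEC50 values when responses plateau and curve areas when they do not. Look for enhancement with both drugs, since MAFP hits other hydrolases. If neither helps, incubate longer or confirm enzyme inhibition before going higher.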